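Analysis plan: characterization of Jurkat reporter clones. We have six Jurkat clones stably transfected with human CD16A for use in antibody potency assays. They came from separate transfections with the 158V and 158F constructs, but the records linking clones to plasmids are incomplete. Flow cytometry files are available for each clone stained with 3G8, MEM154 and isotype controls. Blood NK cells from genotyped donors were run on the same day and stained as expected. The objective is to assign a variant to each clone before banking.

**Primary assignment.** We will call each variant by sequencing amplified FCGR3A cDNA across residues 48 and 158, with parental Jurkat and no-reverse-transcriptase controls. Pending that result, clones with surface staining will be listed as "CD16A-positive by 3G8; residue 158 undetermined."

**Rationale.** No clone will be called F because it is dim with MEM154. NK-92 transfectants expressing V can be clearly 3G8-positive yet stain weakly with MEM154, probably because they carry far less receptor than blood NK cells. Our clones may do likewise. The donor samples validate the reagent only at donor receptor levels.

**Staining analysis.** For each antibody, we will divide its geometric mean fluorescence by that of its isotype control. The 3G8 ratio will indicate approximate expression only, since 3G8 somewhat favors V.

**Supporting evidence.** The density explanation is unproven and may not carry over to Jurkat. We will therefore interpret MEM154 only if sequence-verified V and F Jurkat transfectants, cultured alike and similar to our clones in 3G8 signal, separate reproducibly. Weak staining will never override a V sequence.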